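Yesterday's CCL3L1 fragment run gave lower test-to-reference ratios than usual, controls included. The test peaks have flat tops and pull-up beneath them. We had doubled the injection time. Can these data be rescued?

Not from those traces, but the PCR products should be fine. The longer injection saturated the detector, clipping the test peaks and lowering the ratios. Neither peak area nor normalising to controls reliably recovers the lost signal.

1. Reinject the plate at the original injection time. If it has sat out, prepare fresh product in formamide with size standard and denature again.
2. If peaks are still off scale, dilute the product about 1:5 to 1:10, keeping the reference peaks well above background.
3. Check that the flat tops and pull-up have gone and the controls give their usual ratios before calling copy numbers.

Repeat the PCR only if no product remains. If you lengthened the injection for a few weak samples, inject those separately next time.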